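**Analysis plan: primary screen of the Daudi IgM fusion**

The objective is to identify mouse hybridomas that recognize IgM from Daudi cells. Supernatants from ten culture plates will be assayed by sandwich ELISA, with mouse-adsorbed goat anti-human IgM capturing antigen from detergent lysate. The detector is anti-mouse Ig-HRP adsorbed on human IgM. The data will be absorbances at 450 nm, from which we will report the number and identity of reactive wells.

**Hit definition.** An IgG candidate must require lysate and be positive with both anti-mouse Ig-HRP and protein G-HRP. The protein G plates will carry F(ab')2 capture antibody, as intact goat IgG would bind the detector.

**Rationale.** Anti-mouse Ig alone could count every IgM-secreting well, because the capture serum may retain activity against mouse μ chains after adsorption. Adsorbing the conjugate does not prevent this. Protein G leaves captured IgM undetected.

**Validation.** The supporting evidence is limited and qualitative, so each capture lot will be challenged with irrelevant mouse IgM and IgG at supernatant-like levels, omitting lysate and coat in turn. Coat-dependent IgM signal without lysate will be recorded as cross-capture. Protein G plates must show background for irrelevant IgM and signal for a known mouse IgG against human IgM.

**Discordant wells.** All hits will be isotyped. Lysate-dependent IgG missed by protein G will be retained. IgM wells will remain unclassified until tested on directly coated antigen.

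**Reporting.** Candidates will count as confirmed only if they bind purified antigen and IgM-positive cells, but not IgM-negative cells.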